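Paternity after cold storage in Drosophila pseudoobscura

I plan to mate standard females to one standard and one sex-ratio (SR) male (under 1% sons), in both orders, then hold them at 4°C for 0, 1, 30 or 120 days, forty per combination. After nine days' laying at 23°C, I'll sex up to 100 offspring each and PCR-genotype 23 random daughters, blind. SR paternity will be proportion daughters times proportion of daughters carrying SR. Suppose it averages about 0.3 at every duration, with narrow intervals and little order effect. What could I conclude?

Let's follow the SR male's contribution from sperm to final number. His functional sperm almost all carry the SR X, and the mother is standard, so every SR-carrying daughter is his. With true paternity of 0.3, a hundred offspring contain about 30 SR daughters, 35 standard daughters and 35 sons. We calculate 0.65 times 30/65 and recover 0.3. His rare sons get left out, but they cost us less than 0.003, which changes nothing.

Between insemination and counting, sperm can be ejected, die in storage or go unused, and embryos can die before we score them. Could those losses hide a cold effect? Losses shared by both males cancel in our proportion, so total fertility could fall sharply while 0.3 holds. A fixed survival difference between offspring genotypes could shift the baseline, but would not erase a trend. To conceal selective loss of SR sperm, we would need an opposing survival advantage that grew to match it at each duration, which is unlikely.

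We also leave behind females that die or produce nothing, especially at 120 days. That would mislead us only if dropout were substantial and linked to which male's sperm they held, again in a way that offset a real change. Nothing here suggests that, and smaller broods would mainly widen intervals that we are told are narrow. We should still report survival and brood sizes alongside paternity.

We can conclude that SR males sire about 30% of offspring in competition with standard males, largely regardless of order, and that up to 120 days at 4°C does not appreciably change that share among females that reproduce. The disadvantage is already present without cold and is consistent with SR males supplying fewer functional sperm, although we haven't measured its cause. Cold storage neither worsens nor relieves it, within our intervals.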